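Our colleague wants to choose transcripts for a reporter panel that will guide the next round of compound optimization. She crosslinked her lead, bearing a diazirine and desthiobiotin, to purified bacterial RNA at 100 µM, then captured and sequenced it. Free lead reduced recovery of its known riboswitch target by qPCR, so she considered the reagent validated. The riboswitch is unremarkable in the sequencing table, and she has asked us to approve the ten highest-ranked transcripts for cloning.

A crosslinking pulldown records RNA contacts made by every part of the probe present during irradiation. Desthiobiotin or its linker appears to contribute weak contacts of its own, which can bury a true target in background. Competition at the riboswitch shows that the lead binds there, but says nothing about the other captured RNA. Cloning should wait for a repeat with the tag added after crosslinking, although this costs roughly half the material.

1. Make a diazirine probe with a small terminal alkyne, plus a matched control without the lead.
2. Incubate each with 5–10 µg of refolded RNA for 30 minutes, reserving an input fraction f. Irradiate at 365 nm for 15 minutes and ethanol-precipitate.
3. Click for one hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. Precipitate again.
4. Denature and bind to streptavidin beads for one hour. Wash twice each with 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer.
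5. Elute for five minutes at 95 °C in 95% formamide with 10 mM EDTA, then column-purify.
6. Across 10–100 µM probe, measure the riboswitch and two unrelated transcripts by RT-qPCR. Percent input is 100 × f × 2^(Ct_input − Ct_pulldown). Pick the dose with the best ratio of target to unrelated recovery. The control should recover almost nothing, and free lead should reduce only the target.
7. Sequence triplicates against the control, depleting rRNA if messenger RNA coverage matters. Start with log₂ fold change above 0.5 and adjusted p below 0.05, since real enrichment may be under twofold.
8. Confirm hits by competition before building reporters.

This approach rests on a single ligand–riboswitch pair, with shallow sequencing at one dose, so step 6 is her check that it works for this lead.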